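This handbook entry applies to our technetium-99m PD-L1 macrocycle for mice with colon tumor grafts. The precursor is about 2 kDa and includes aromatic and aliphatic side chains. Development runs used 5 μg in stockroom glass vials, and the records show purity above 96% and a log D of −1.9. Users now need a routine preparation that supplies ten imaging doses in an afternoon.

Start with 15 μg of peptide and 740–1110 MBq in silanized glass, giving about 100–150 GBq/μmol.

1. Assume the development recipe delivers under one fifth of its activity until measured. Hydrophobic side chains can cling to stockroom glass despite good purity and negative log D.

2. Compare 5, 15 and 30 μg in silanized vials against an untreated vial, keeping production volume and heating. The loss and the benefit of each change are poorly quantified, so we need local values.

3. Assay the removed solution and the empty vial, because chromatography misses bound tracer. Record recovery as decay-corrected removed activity over starting activity.

4. Keep the unlabeled peptide until biodistribution defines our best molar activity, and note each mouse's peptide dose. Too little or too much carrier can roughly halve tumor uptake, although the optimum may differ between models.

5. Validate the chosen mass at full scale, since recovery may remain incomplete. Schedule mice from starting activity × recovery × purity × decay factor.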